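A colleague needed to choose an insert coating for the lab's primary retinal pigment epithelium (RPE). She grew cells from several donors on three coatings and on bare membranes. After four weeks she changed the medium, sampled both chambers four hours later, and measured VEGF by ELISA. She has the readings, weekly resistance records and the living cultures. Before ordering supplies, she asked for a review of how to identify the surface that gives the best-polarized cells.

Most people would first divide basal VEGF by apical VEGF and pick the highest ratio, since RPE normally secretes it mainly basally. Over four hours, however, polarized cells on a coating can give a flat or reversed ratio, so bare membranes may win undeservedly. The coating may trap basal VEGF, or the bias may depend on slow apical clearance. Neither explanation is established.

She should rank the surfaces by the location of bestrophin-1 (BEST1), a basolateral membrane protein, as follows.

1. Use cultures at about day 28 in matched serum, since morphology keeps changing after resistance levels off.
2. Keep resistance as a continuous value, because a cutoff such as 200 Ω·cm² can discard ordinary inserts.
3. Fix the membranes in 4% paraformaldehyde for 30 minutes, and save a piece for ZO-1 and actin staining.
4. Move the rest through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. Embed it and cut 10 µm frozen cross-sections.
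5. Stain BEST1 and nuclei, and image at about 63×.
6. Divide summed fluorescence by signal area for each side, then divide the basolateral value by the apical value. An index above one indicates correct polarity.
7. Rank surfaces by mean index across donors. If the gaps lie within donor variation, call a tie and decide by resistance, epithelial morphology and culture success.

Her chosen surface should also show continuous junctions, circumferential actin and few mesenchymal cells. If she wants VEGF as supporting evidence, she should collect for about 24 hours before fixing and multiply each concentration by its chamber volume. Longer collection is not proven to remove coating effects, so those readings alone should not overturn the BEST1 ranking.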